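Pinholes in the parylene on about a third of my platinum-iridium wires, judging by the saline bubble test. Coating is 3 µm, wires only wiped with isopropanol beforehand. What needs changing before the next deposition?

Change the cleaning first. An isopropanol wipe leaves drawing lubricant behind and adds lint, and 3 µm of parylene is unforgiving of either. For the next run:

- Sonicate for 10 minutes each in warm 1% laboratory detergent, deionised water, acetone and isopropanol. Rinse in fresh deionised water, dry for 30 minutes at about 100 °C, then keep the wires covered and handle only their ends.
- Give them one to two minutes of oxygen plasma at 50 to 100 W, if available, to remove the last organic film.
- Prime with A-174 silane. Mix isopropanol, water and silane at 100:100:1, let it stand for at least two hours, and soak for 15 to 30 minutes. Air dry, rinse in isopropanol, dry again and coat within a day. This helps adhesion, though less on platinum than on glass.
- Increase to 5 or 6 µm of parylene C if the diameter allows, since thicker films bury small defects. Mount the wires taut and at least 5 mm apart, with a witness slide to confirm thickness.

Before that, repeat the bubble test on a few failures under a microscope. Scattered sites with specks or fibres indicate contamination. Sites along scratches suggest rough wire, which needs polishing or a better spool. Leaks where wires were gripped or touched the rack mean mechanical damage, so leave a sacrificial length for handling. A cloudy film suggests deposition was too fast, so lower the pressure setpoint and check the chamber for leaks.

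Make sure the test isn't enlarging defects, too. Use the wire as the cathode at about 3 to 5 V for a few seconds, with cut ends out of the saline, because vigorous bubbling lifts parylene.

Include a few wiped-only wires in the next batch to see what the cleaning bought you. If pinholes persist, deposit two 3 µm coats, remounting between them so that contact points get covered.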